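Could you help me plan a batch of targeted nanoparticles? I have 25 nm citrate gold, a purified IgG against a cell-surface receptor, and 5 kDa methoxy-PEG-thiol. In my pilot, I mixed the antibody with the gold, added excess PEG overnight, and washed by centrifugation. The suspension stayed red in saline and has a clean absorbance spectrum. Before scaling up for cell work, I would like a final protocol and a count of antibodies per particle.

Change the attachment before scaling up. Merely adsorbed antibody can become undetectable after overnight backfilling and washing, even when added first and below saturation. Excess thiol probably displaces it, and native cysteines are no guarantee against this. Your pilot would stay red with PEG alone, so give the antibody a sulfur anchor.

1. React the IgG with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate at 2.5 linkers per antibody in HEPES-buffered saline, pH 8.6, overnight at 4 °C.
2. Mix the product with bare gold for two hours at 4 °C. Start near 10 IgGs per particle, and titrate to stay below the input that causes aggregation.
3. Add excess methoxy-PEG-thiol, leave overnight at 4 °C, and wash by centrifugation.
4. Process unmodified IgG identically, expecting little or none to remain.
5. Find the washed particle molarity by dividing the absorbance at 450 nm, in a 1 cm cell, by 1.1 × 10⁹. Multiply by the sample volume in liters to get moles.
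6. Strip with DTT, heat with SDS at 95 °C for 15 minutes, and pellet the gold. Run the supernatant on SDS-PAGE with a fluorescent stain. Include unmodified and PEGylated standards, because PEG shifts the bands.
7. Calculate antibodies per particle as (protein mass / protein molar mass) / moles of particles.

Plan on keeping about half the linked input, or roughly 1.2 µg of IgG per 10¹² particles, but measure every batch. Report a blank lane as an upper bound set by your faintest visible standard. Then test cell binding against PEG-only particles, since soluble-receptor assays can flatter weak binders.

Results with adsorbed antibody differ between labs, so let step 4 tell you whether the loss occurs with yours. Assaying supernatants before and after backfilling will show where any protein went.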